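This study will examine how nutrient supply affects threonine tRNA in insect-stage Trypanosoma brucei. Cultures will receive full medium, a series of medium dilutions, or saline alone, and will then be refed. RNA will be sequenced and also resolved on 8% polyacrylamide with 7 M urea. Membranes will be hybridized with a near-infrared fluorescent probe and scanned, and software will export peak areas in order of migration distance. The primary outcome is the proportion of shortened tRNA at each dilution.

Peaks will be labeled by their 3′ ends, because on this gel the CCA-less form migrates more slowly than intact threonine tRNA despite being shorter. Labeling by distance would invert the outcome, whatever the detector. Deacylated RNA will be treated with CCA-adding enzyme, and the peak that moves to the mature position will be designated trimmed. We expect this to be the upper peak. Provided that tailless reads and the response to refeeding support that assignment, we will calculate trimmed area / (trimmed area + intact area), omitting tRNA halves.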